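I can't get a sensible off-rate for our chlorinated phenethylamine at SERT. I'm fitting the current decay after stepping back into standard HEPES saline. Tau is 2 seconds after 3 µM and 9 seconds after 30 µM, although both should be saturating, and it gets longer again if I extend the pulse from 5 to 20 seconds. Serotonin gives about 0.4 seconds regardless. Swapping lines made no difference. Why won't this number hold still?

You're most likely measuring compound leaving the cell rather than leaving SERT. A lipophilic amine crosses membranes in its neutral form, accumulates inside, then leaks back out during washout and keeps activating the transporter. Higher concentrations and longer pulses fill that reservoir further, even with SERT saturated, whereas simple dissociation would depend on neither. Serotonin is much less permeant, and its constant decay, together with the line swap, argues against a perfusion fault.

I'd try these in order:

- Record at external pH 5.5 (10 mM MES replacing HEPES), keeping the pipette at 7.2. This cuts the neutral fraction about 80-fold.
- Rebinding can persist even then, so switch directly into 100 µM cocaine at pH 5.5, within 100 ms. Treat serotonin identically. Slowness that disappears indicates rebinding, which may be the whole difference.
- Apply the lowest nearly saturating concentration for 0.2, 0.5, 1 and 2 seconds, allowing full recovery between pulses. Look for tau reaching a floor.
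- Use a small, lifted cell in fast flow, since neighbouring cells also store compound.

Acid plus blocker may not work everywhere, so check that serotonin's Km shifts only modestly and that tau now barely depends on concentration or duration.

Even the limiting tau isn't necessarily an off-rate. Matching serotonin means only that release is no slower than SERT's return step, while persistent slowness supports slow release or a slow conformational step. You can also fit peak recovery with serotonin test pulses at varying delays, but with high internal sodium and no potassium this reports dissociation in exchange mode, which can be far slower than during forward cycling. If tau never levels off, report an apparent washout time at a stated concentration and duration, and measure affinity by competition binding.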